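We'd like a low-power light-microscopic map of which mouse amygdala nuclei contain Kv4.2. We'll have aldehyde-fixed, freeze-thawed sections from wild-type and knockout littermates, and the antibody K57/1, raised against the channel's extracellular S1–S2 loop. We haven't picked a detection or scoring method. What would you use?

A mouse primary on mouse tissue raises the question of background, but your knockouts will show how much there is. I also considered whether you rely on the immunogen to tell you where label will sit, since that can mislead in fixed tissue. Indeed, for reasons unknown, K57/1 specifically labels the cytoplasmic side in this preparation, and anyone scoring by side must establish it first.

That can only spoil an answer that depends on the side, however. Your sections are permeabilized, and your unit is a whole amygdala nucleus. Label on either side of a membrane falls in the same one.

Use ordinary immunoperoxidase with DAB, developing both genotypes together for the same time. Outline the nuclei from adjacent Nissl sections, and score each against its knockout counterpart.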